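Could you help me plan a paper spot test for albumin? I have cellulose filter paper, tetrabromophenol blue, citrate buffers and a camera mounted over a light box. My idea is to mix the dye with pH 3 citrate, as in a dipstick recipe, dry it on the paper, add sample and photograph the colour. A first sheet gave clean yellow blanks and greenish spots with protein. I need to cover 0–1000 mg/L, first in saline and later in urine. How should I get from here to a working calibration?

A calibration made straight from that recipe could look respectable while giving only a third to a half of the slope available. Staying below the dye's solution pKa keeps the blank yellow, but on paper it can be too acidic for a strong protein response. The reason is unsettled, although the wet spot need not have the pH of your stock buffer.

1. Start one unit higher, at pH 4. Use 100–250 mM citrate and 5–10 mM dye. Apply and dry them separately, since premixing costs sensitivity.

2. Make matching sheets at pH 3 and pH 5. In one session, run a blank and albumin standards up to 1000 mg/L in triplicate on all three. Photograph after 15 minutes with fixed lighting and exposure.

3. Fit red-channel intensity against concentration. Compare the slope, linear range and detection limit, which is 3.3 × the standard deviation of the intercept ÷ the slope magnitude. Choose on these measures, even if the best sheet has a greener blank.

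4. Try weaker and stronger citrate at the chosen pH. Very strong buffer can halve the response, while very weak buffer can shorten the linear range. Check pH again after any large change.

5. Before moving to urine, compare standards prepared in it with standards in saline. Urine's own buffering can overpower even 250 mM citrate at pH 4 and give falsely high readings. If that happens, try 500 mM at pH 4 or go back to pH 3, and see which brings the slope into line with saline.

6. Add known amounts of albumin to real samples and confirm that you recover them.

These starting values rest on limited work with bovine albumin on backlit cellulose. Slopes can vary twofold between runs, so let your own same-session comparison settle the recipe.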